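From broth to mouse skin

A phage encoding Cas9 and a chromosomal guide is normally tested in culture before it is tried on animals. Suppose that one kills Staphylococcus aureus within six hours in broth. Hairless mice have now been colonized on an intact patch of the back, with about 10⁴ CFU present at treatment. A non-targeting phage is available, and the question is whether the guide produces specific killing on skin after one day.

Apply the phage in hydrogel. Plain buffer dries in approximately 15 minutes, and the bacteria probably need to remain hydrated long after adsorption to express the payload. Even a multiplicity of infection of 500 can then give no detectable killing.

For that multiplicity, gently blend 5 × 10⁶ particles (10 µL at 5 × 10⁸ per mL) with about 40 µL of sterile, water-based gel that is harmless to both phage and strain. Make non-targeting and phage-free preparations in the same way. Coat the whole patch under anesthesia, leave the coating wet, and house the mouse singly without loose bedding until it wakes.

Establish beforehand that the site remains moist through the six hours. Otherwise, use extra gel or a non-absorbent cover throughout the experiment, and harvest the cover too. Report mean log₁₀ CFU for non-targeting gel minus that for targeting gel.

The evidence is narrow and the mechanism unconfirmed, since gel also holds phage in place. Parallel groups given each phage in buffer reveal how much the vehicle contributes.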